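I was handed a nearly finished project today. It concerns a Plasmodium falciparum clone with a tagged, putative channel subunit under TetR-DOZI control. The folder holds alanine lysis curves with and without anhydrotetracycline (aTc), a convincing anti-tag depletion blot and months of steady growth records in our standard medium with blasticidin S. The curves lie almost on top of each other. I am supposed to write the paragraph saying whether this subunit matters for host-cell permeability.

The curves match each other, but what tells me that either is normal? Translation might be only partly restored by aTc, the tag might interfere, or selection might have changed permeability. Each would affect both flasks and vanish when I divide one by the other. The growth records cannot help, because rich medium can support parasites with poor transport. Nobody knows how common this is across genes, so I have to measure it here.

Above all, I need the unmodified parent. While it recovers from thawing, I will give the clone about four weeks without blasticidin S, which can itself suppress permeability. Then I will assay both lines at the same stage, with and without aTc, and convert each half-time to P = 1/half-time.

My first number will be B = P(clone, +aTc)/P(parent, +aTc). Only afterwards will I look at W = P(clone, −aTc)/P(clone, +aTc). If the two parent cultures agree, B × W tells me how much normal permeability survives. I want confidence intervals on all three. I also need an antibody against the native subunit, as the existing blot cannot compare abundance with an untagged parent.

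If B comes out near one, the old comparison holds, although a flat W could still reflect sufficient residual protein, redundancy or no role. If B is low and W stays near one, my paragraph will say that the clone is impaired and further depletion made no detectable difference.

In that event I will examine independent clones, a tag-only control and a range of aTc doses. Toxicity may cap the dose, so an unsuccessful rescue would settle nothing.

Either flat outcome calls for a knockout, inducible if the gene proves essential. I should measure paralogue transcripts, which can rise steeply during prolonged knockdown. If an allele-specific inhibitor is available, continued sensitivity after withdrawal would indicate that the leftover subunit still contributes. The paragraph will have to wait at least for the parent's curves.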